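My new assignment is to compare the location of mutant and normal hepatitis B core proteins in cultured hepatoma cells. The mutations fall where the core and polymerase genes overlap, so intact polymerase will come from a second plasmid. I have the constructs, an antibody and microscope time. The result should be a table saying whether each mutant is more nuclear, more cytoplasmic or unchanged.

Dosing for maximal complementation seems the safe choice, yet it would bias this table. Polymerase expressed in trans tends to shift core toward the cytoplasm, and subtle nuclear phenotypes are probably the easiest to lose.

I should therefore begin below one part polymerase plasmid to five parts core plasmid by mass. One part to seven will do, applied to every construct. The evidence for that boundary is thin and the size of the bias is unknown, so I will titrate down to zero on a nuclear mutant, keeping core fixed and making up the mass with empty vector.

The word "unchanged" also needs a reference from my own hands. Wild type can be nuclear at first and become cytoplasmic as it builds up. I will map that over a few doses and times, match dose, timing and antibody across samples, and verify similar protein levels.

Then I can score about 500 positive cells per blinded sample in three separate experiments and check shifts by fractionation. An entry is trustworthy when its direction holds both with and without polymerase.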